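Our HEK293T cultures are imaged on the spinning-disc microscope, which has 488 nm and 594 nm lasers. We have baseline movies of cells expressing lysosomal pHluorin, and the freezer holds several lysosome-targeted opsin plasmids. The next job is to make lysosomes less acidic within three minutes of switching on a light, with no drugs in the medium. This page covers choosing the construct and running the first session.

1. Coexpress mCherry-tagged lysosomal NpHR3.0, a chloride pump, with the pHluorin, because it raises pH without inhibitors.
2. Do not substitute ChR2. Although it conducts protons, it acidifies lysosomes while V-ATPase is running, and alkalinises them only when that pump is blocked.
3. Stimulate at 594 nm and image with dim 488 nm light. Rising pH should brighten pHluorin over one to three minutes.
4. Divide background-subtracted fluorescence by its prestimulation value to compare cells. Confirm that identically lit, opsin-free cells stay flat, since this behaviour is established only in HEK293T.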